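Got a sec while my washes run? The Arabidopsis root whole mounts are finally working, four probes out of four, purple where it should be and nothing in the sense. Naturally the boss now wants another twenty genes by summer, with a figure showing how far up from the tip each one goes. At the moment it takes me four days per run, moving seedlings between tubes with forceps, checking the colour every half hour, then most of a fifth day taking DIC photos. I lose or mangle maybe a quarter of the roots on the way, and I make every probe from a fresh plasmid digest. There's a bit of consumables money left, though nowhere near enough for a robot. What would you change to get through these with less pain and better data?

Four out of four, nice! Keep your chemistry for the survey and spend the money first on mesh baskets and primers. Put seedlings in baskets with roughly 100 µm nylon mesh and lift them between wells of a 24-well plate, so that nothing touches the roots until mounting. Use glass or polypropylene for any xylene or heptane steps, and seal the plates for hybridization.

Replace the digests with PCR templates carrying a T7 promoter on the reverse primer. Check for single bands, sequence them, then make all twenty probes in one week and freeze aliquots at −80 °C.

After one basket trial with a proven probe, run five to seven genes at a time, with about fifteen seedlings each, plus that probe and a sense control. Two rounds of everything is then six to eight runs. Check colour at 30 minutes, then one, two and four hours, moving slow ones to 4 °C overnight. Reuse each gene's timing for its repeat, because longer development stretches the apparent domain.

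Stopped, postfixed roots will wait in the fridge, so photograph in batches using 10× brightfield, saving DIC for the showpieces. Measure from the quiescent centre to where the signal falls to half its peak, and plot every root. Record where the cortical cells start elongating too, so the figure can show each domain relative to meristem length.

Colour staining can miss scattered cells beyond a strong zone, making the domain look short. That may not affect your roots, so check two or three key genes using the same DIG probes and sense controls with tyramide-amplified fluorescence, 1% Calcofluor White in ClearSee for two days, and confocal imaging. If signal reaches further up, map the boundaries that way.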